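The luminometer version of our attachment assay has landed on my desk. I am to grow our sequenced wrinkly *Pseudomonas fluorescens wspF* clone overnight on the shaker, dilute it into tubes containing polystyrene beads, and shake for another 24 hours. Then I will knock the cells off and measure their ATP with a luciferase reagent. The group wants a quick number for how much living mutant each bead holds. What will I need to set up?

Normally I would convert light to cell numbers and put the mutant's name on the result, but ATP from any cell lights up the reagent. A wrinkly *wspF* culture handled this way can produce around one smooth colony in three. That is only a bench estimate from one clone, with no purity measurement at the outset, but I shouldn't assume ours is uniform. Its sequence doesn't tell me what is in today's tube, and sticking to a bead doesn't prove that a cell is wrinkly.

So I need agar as well as reagent. I'll sonicate each of three overnights for 10 seconds at 30% amplitude and plate dilutions. At harvest, I'll vortex a bead in phosphate-buffered saline for 2 minutes and split the suspension between the luminometer and dilution plates of half-strength T-soy agar. Both sets of plates get scored for smooth and wrinkly colonies.

The group will get wrinkly and total colony-forming units separately for inoculum and bead, with the luminescence labelled as ATP from the whole attached population.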